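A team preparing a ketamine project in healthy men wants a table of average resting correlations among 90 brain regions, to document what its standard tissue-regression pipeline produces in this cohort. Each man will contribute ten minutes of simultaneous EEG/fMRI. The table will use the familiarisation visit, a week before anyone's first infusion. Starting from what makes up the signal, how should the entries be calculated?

Use the standard pipeline and average the correlations in the ordinary way.

To see why, write a region's cleaned signal as y = s + e, where s is the retained neural contribution and e is leftover noise. If the two are independent, the covariance between regions is their neural covariance plus their noise covariance. A drug-minus-baseline contrast therefore contains changes in both, and cleaning affects how much of each survives. During the first minutes of ketamine, that choice decides the overall direction, with mostly increases after tissue regression and mostly decreases after removing noise components found by independent component analysis. A directional claim there requires comparing pipelines.

These scans precede any dosing by a week. There is no drug contrast whose direction could reverse, and the table is meant to describe one specified pipeline's output.

Regress out the usual motion and tissue terms, filter, and calculate Pearson's r for every pair. Convert with z = atanh(r), average across the men, and convert back with tanh. Publish the table with the pipeline settings in its caption.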